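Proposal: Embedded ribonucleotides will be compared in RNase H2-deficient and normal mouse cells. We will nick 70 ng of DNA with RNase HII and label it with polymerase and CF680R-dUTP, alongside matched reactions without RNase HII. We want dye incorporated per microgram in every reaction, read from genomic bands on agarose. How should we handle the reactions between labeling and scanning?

Review: Preexisting nicks will worry most readers, but your matched reactions account for them. Less obvious is that distance migrated is your only evidence of what is fluorescing. Substances that keep pace with each other get measured as one. On blots of glutamate-modified tubulin, an unidentified modified protein runs between the two tubulins and can make defective enzymes seem active.

Your equivalent is fluorescent impurity in CF680R-dUTP, which keeps pace with genomic DNA. Loaded directly, each reaction would overstate incorporation despite a crisp band, and those without RNase HII would suggest nicks that aren't there.

Specify a P30 gel-filtration spin column for all stopped reactions before loading. Add no-DNA and no-polymerase controls, which should be almost dark after the column. Quantify DNA after cleanup, since recovery varies, and use an in-gel dye calibration before subtracting the matched reactions.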